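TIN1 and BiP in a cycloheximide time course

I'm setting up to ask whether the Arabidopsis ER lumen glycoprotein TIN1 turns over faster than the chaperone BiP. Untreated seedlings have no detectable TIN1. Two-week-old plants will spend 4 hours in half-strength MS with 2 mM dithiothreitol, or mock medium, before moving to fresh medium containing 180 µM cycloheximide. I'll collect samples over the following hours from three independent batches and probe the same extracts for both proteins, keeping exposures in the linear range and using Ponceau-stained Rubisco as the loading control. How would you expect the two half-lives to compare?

I would expect TIN1 to have the shorter half-life. Its band will probably fade over the hours of the chase while BiP changes little, although the size of the difference has to be measured.

BiP is an abundant, long-lived chaperone that is needed with or without stress and is retrieved when it escapes the ER. TIN1 is undetectable until stress induces it, which suggests a temporary job and removal afterwards. That is a reasonable expectation rather than proof, because tight transcriptional control could also explain its absence.

Could dithiothreitol make TIN1 look unstable by misfolding it or disturbing its partners? This would matter if you wanted its lifetime in an unstressed ER. However, the plant only makes detectable TIN1 under stress, so a stressed or recovering ER is the relevant setting. Dithiothreitol is also removed before the chase, and its effect on disulfide formation is readily reversible. Any remaining damage would tend to shorten TIN1's life, so it would not reverse the expected order. Describe the result as turnover during recovery from dithiothreitol.

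Normalize each band to Rubisco and then to its own value at the start of the chase, and fit the decay separately for each batch. Mock samples will confirm induction but cannot provide a TIN1 half-life. If BiP never falls to half, report its half-life as longer than the chase.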